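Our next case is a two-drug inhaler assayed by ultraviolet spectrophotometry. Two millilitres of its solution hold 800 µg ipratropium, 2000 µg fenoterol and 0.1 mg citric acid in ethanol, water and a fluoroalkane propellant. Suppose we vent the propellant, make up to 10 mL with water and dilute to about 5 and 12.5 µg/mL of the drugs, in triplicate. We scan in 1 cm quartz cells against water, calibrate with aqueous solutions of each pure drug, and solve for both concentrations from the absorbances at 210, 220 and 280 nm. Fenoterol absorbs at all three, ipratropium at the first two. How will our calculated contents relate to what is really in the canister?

We first ask what reaches the cell that is absent from our standards, since many substances absorb at 210 and 220 nm. The propellant has been vented, leaving citric acid and ethanol to consider.

Making up to 10 mL gives 80 µg/mL ipratropium and 200 µg/mL fenoterol, and we then dilute a further sixteenfold. The citric acid ends up at about 0.6 µg/mL, or 3 µM. Its carboxyl groups absorb weakly, with a molar absorptivity of roughly 200 L/mol/cm at 210 nm, so it contributes less than about 0.001 absorbance unit there, less at 220 nm and effectively nothing at 280 nm. Even ipratropium, the weaker contributor, should give something like 0.1 at 210 nm and a few hundredths at 220 nm. If we assigned all the citric acid signal to it, the error would be only around 1%, comparable to ordinary measurement scatter.

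Ethanol cannot exceed about 1% of the final solution, because our original 2 mL has effectively become 160 mL. At that level it is practically transparent at these wavelengths and barely changes the solvent. Nor will the trace of acid alter the drugs' spectra. Ipratropium carries a permanent charge, and fenoterol's phenolic groups remain un-ionised in both the samples and the aqueous standards.

We can therefore treat the absorbances as the sum of the two drugs' contributions. The reading at 280 nm fixes fenoterol, and the two shorter wavelengths supply ipratropium once we account for fenoterol's share. Ipratropium will be the less precise figure because we obtain it by difference.

Our calculated contents should match the true contents within normal analytical error, with no meaningful bias from the excipients: about 800 µg of ipratropium and 2000 µg of fenoterol per 2 mL.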